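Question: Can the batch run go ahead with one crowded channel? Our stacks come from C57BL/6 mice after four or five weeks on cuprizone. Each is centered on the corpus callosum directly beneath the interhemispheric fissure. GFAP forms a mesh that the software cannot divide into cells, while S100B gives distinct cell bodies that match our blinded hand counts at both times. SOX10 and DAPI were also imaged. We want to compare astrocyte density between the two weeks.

The share of astrocytes that S100B labels depends on where in the tract you look. Toward the sides of the corpus callosum, around a third of GFAP-positive cells can lack it. In fields taken there, choosing S100B for its tidy outlines would sacrifice many cells, and the harder work of scoring GFAP would be worthwhile.

Your stacks sit beneath the interhemispheric fissure, which places them at the midline, and both time points fall during demyelination. In that tissue, almost all GFAP-positive cells also contain S100B. The convenient channel is thus a sound choice, and you do not need to untangle the mesh.

Run the batch. Segment the DAPI nuclei, retain those positive for S100B, and discard any positive for SOX10, since these are oligodendroglia. Divide each count by the sampled volume, obtain one mean per animal, and compare week four with week five. Label the graph as S100B-positive astrocytes at the callosal midline, and keep the conclusion to that location.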